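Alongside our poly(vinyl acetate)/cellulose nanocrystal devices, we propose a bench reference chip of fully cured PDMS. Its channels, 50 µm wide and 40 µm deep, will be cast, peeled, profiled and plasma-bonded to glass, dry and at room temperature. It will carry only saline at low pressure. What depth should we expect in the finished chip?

PDMS raises the familiar worry of solvent swelling, but saline won't cause that.

I paused longer over inferring the finished channel from an unsealed groove. A promising early sign can overpredict the outcome, as when mouse liver cells stain for the enzyme that activates a chemical but go uninjured, possibly because they activate too little.

For that to matter here, something must deform the groove after it is measured. Your composite softens in water, and soaking and thermal bonding leave it just 25–50% of its cast depth unless it has been pressed on the mold at 90 °C for an hour. The reference chip is a crosslinked elastomer sealed without soaking or heat, and a channel about as deep as it is wide supports its roof easily.

Expect about 40 µm. Cast, peel and bond as proposed, and use the profiled depth in your calculations.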